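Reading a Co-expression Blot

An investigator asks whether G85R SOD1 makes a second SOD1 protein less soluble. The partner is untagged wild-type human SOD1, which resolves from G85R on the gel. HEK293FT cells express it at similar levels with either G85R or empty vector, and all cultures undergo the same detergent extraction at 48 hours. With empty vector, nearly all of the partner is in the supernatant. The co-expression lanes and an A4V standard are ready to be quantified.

Quantify the blot in the ordinary way. For each culture, divide the partner's pellet signal by its supernatant signal, using unsaturated exposures and correcting for the share of each fraction loaded. Compare the G85R and empty-vector conditions across independent transfections. A reproducible rise means that G85R shifts the partner into the insoluble fraction.

This reading becomes unreliable when a partner pellets heavily by itself. The engineered monomer F50E/G51E does so, reaching roughly A4V's insolubility after 48 hours of untagged overexpression in these cells, even though it is nearly native when purified and its human fluorescent fusions appear soluble.

The present partner is ordinary wild-type protein, and the empty-vector lanes already show that it stays soluble in the very assay being used. There is consequently no reason to redesign the construct or screen lower expression levels. Appearance in the pellet is a suitable readout. As with any fractionation, a further claim that the two proteins occupy the same aggregates would need independent evidence of association.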